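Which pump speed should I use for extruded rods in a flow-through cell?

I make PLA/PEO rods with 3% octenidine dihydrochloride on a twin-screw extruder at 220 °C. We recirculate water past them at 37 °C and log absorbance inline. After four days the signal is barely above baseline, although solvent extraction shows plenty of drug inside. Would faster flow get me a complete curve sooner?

Flat traces like yours can arise when extrusion heat leaves octenidine active but barely soluble in water. Faster recirculation cannot raise solubility. Refill the loop with 2 wt% Tween 20, which can take release from negligible to nearly complete, and recalibrate in that medium. Give some powder your extruder's heat treatment, measure its solubility in the Tween solution at 37 °C, and use a volume of at least 3 × drug load / that solubility. Evidence is sparse, so keep a water run for comparison. Expect surfactant to overstate delivery to tissue.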